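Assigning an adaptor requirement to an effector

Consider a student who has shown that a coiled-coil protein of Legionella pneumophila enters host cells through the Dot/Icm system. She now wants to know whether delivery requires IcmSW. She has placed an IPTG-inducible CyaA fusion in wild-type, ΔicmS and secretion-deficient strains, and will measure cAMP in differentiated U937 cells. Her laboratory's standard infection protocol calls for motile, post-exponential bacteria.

The critical detail is the pairing of an icmS deletion with post-exponential growth. Without IcmS, the coupling protein DotL is destroyed by ClpAP on entry into stationary phase. The resulting general export defect can make an independent effector appear dependent. Growing the strains identically is no remedy, since the wild type is spared.

Exponential cells already have a working apparatus, and IPTG supplies the cargo. The student should therefore immunoblot hourly samples for DotL to locate its decline. She then induces in early exponential phase for about 2.5 hours, a practical interval with no claim to be optimal. Both strains are harvested in late exponential phase, while their DotL and fusion levels are comparable. Equal numbers of washed bacteria are spun onto the cells, and cAMP is measured an hour later.

Relative export is the mutant signal divided by the wild-type signal, after subtracting the secretion-deficient signal from each. A low value indicates dependence when RalF, an independent control, stays near one and SdeA, a dependent control, falls well below it.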